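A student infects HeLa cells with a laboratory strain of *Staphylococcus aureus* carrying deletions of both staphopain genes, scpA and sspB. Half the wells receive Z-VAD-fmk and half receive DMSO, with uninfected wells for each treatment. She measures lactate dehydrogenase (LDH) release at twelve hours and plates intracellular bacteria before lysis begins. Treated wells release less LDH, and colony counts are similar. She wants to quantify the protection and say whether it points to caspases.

Each reading is the sum of background and infection-induced lysis. Subtracting matched uninfected wells isolates the latter:

V = infected DMSO − uninfected DMSO

D = infected drug − uninfected drug

The fraction of lysis remaining is D/V, so protection is 1 − D/V.

This quantity reflects every drug-sensitive enzyme that contributes to death. With wild-type *S. aureus* in epithelial cells, those could include staphopain A, a secreted cysteine protease that promotes apoptosis-like death and is itself inhibited by Z-VAD-fmk. Similar colony counts would not exclude that explanation.

Her strain, however, makes neither staphopain. An absent enzyme contributes nothing to V or D, so she has no reason to titrate the drug against it, and the ordinary interpretation applies.

She should calculate protection for each independent experiment, then report the mean and confidence interval as evidence consistent with caspase involvement at twelve hours. The customary caveat about host cathepsins and calpains remains, and a caspase knockout would test dependence if she needs the stronger claim.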